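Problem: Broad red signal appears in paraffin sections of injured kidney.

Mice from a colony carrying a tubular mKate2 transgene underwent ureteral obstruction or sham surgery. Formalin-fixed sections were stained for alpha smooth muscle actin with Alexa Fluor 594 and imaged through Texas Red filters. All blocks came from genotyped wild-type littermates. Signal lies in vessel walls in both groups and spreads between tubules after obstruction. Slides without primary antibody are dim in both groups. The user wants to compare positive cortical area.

Assessment: Measure the existing slides in the usual way. In tissue that expresses mKate2, native fluorescence can outlast formalin fixation, embedding and dewaxing. It then passes through Texas Red filters along with Alexa Fluor 594 and can enlarge the thresholded area. These kidneys came from wild-type animals, so they contain no mKate2. There is no reason to change dyes or cut new sections.

The distribution also fits the target, since vascular smooth muscle stains normally and interstitial myofibroblasts accumulate after obstruction.

Action:

1. Acquire all images at the same exposure, avoiding saturation.
2. Choose one threshold above the background of the slides without primary antibody. Include the obstructed controls, because injury can alter autofluorescence.
3. Outline the cortex, excluding folds and tears. If the question concerns interstitial staining, exclude arteries by the same rule in both groups.
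4. Calculate 100 × positive area ÷ analyzed cortical area.
5. Average the fields within each mouse and compare the groups.

Report a larger positive fraction as increased alpha smooth muscle actin staining.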